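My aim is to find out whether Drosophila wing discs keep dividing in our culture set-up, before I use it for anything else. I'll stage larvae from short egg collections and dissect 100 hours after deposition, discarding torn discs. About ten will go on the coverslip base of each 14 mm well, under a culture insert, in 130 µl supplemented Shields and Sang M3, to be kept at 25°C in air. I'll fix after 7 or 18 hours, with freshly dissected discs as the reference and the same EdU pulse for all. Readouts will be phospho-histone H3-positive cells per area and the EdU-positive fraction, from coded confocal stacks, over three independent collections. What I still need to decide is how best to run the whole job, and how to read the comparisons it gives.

The discs will receive oxygen by diffusion through the medium, which may differ from their supply in the larva. Spread across a 14 mm well, 130 µl is roughly 0.85 mm deep, a shallow layer by culture standards, and air is the usual atmosphere for insect tissue. More importantly, oxygen supply is part of the set-up I am testing. If it stopped division, the finding that this set-up fails would still be correct. It would matter only when tracing the cause, so I will proceed in air.

I will split each collection randomly among fresh, 7-hour and 18-hour groups, keep dissection times short, and space the discs apart in a humidified chamber. Each group will get the same short EdU pulse immediately before fixation. Staining, imaging settings, the region scored and stack depth will be matched. I will average discs within each collection and express cultured values relative to that collection's fresh discs, giving three independent comparisons.

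If both markers stay near fresh values, the set-up sustains division for that long. A modest fall by 18 hours is compatible with normal slowing in late third instar. Good labelling at 7 hours followed by a steep fall means I should restrict experiments to the shorter window. Mitoses without EdU suggest that cells are finishing cycles without starting new ones. If both markers collapse by 7 hours, the set-up needs improving before I use it.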